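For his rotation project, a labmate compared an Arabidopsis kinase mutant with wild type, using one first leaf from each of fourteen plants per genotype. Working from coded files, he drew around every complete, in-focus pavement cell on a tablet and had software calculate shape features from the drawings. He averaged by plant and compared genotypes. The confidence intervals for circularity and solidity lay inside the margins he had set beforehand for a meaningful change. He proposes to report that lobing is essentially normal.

His conclusion is sound. When a mutant looks normal in computed shape data, a reviewer should ask who decided which cells were measured. If a segmentation program decided, it may have failed on the largest and most convoluted cells, removing the very evidence of increased lobing. A null result then needs checking against hand outlines of independently chosen cells.

Here he drew every eligible cell himself, without knowing its genotype. The software only did arithmetic on those drawings and had no opportunity to discard a difficult cell. A second manual sample would merely revisit cells he has already measured, so he can finish the analysis in the ordinary way.

1. He should state the inclusion rule, which was every complete, in-focus cell, and mention the coded files. This tells readers what population the numbers describe.
2. He should define circularity as 4π × area / perimeter² and solidity as area / convex hull area, explaining that lower values generally indicate more lobing. Area belongs alongside them, since shape often changes as cells grow.
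3. He should keep the plant as the replicate and plot all fourteen averages per genotype. Counting each cell as independent would make the intervals too narrow.
4. He should give each difference between mutant and wild type with its confidence interval and the preset margins. The intervals falling within those margins is what supports his claim, which a nonsignificant test alone could not do.
5. He should limit the statement to the leaf, age and growth conditions that he examined.

No further tracing is required. He can write that the mutant shows no meaningful change in lobing by these measures.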